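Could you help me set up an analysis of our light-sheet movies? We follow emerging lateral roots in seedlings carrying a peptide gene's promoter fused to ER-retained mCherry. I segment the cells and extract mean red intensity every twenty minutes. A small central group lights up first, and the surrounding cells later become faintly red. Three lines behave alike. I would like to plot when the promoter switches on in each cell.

Before assigning onset times, find out where the red signal sits inside the faint cells. ER-targeted constructs can also produce free mCherry, which passes through plasmodesmata. Its arrival would look like late, weak activation in every line, and whole-cell means hide the difference.

Take seedlings at the relevant stages to a confocal. Collect thin, high-magnification sections through the nuclei of the faint cells, with exposure set for them. A network with a ring around a dark nucleus indicates ER protein. Filled nuclei and cytoplasm indicate free protein, especially if the signal fades with distance from an ER-labeled center. Haze that ignores cell outlines suggests optical spillover.

Assign onset times only to cells with clear ER signal, and use your movies to flag daughters that may have inherited it. List cells with only free signal as probable recipients, without ruling out weak expression.

The extent of this effect in your tissue is uncertain, so repeat with the same promoter driving ER-targeted YFP. If the faint zone vanishes at comparable sensitivity, it was probably an artifact.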